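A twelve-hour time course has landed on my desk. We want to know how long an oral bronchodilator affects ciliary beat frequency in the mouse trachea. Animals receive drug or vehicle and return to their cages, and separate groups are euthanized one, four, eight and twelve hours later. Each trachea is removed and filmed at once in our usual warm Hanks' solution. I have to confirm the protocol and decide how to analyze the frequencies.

I should keep the protocol as written and compare drug with vehicle at each time after dosing.

The phrase "twelve hours" did make me think about the bath. When tracheal tissue spends that long outside the body, it needs potassium and glucose to keep up its beat, and even then its frequency creeps upward by roughly a third. Under those conditions, a change in the dish can be mistaken for a drug wearing off or taking hold.

Our twelve hours pass inside the mouse. The last trachea is just as fresh under the objective as the first, and each spends only minutes in Hanks' solution. Time after dosing is therefore unrelated to time in the bath, and I have no storage drift to prevent or subtract.

I will hold the stage at 37 °C, film coded samples and average the fields within each animal. A two-way analysis of variance on treatment and time will do, followed by drug-versus-vehicle contrasts adjusted for multiple comparisons. Those contrasts will show how long the effect remains detectable.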